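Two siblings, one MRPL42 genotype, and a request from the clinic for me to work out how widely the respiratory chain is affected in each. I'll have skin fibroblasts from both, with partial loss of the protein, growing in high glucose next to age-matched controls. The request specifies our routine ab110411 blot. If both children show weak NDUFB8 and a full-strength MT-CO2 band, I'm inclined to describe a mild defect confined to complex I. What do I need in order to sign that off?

I need evidence about complex IV that this blot cannot supply. MT-CO2 feels trustworthy because mitoribosomes make it, yet in MRPL42-deficient fibroblasts it looks normal while the complex is deficient. The cocktail has no second marker to catch that. Severe disease can give the same picture, so both "mild" and "confined" would be unsupported.

My priorities are therefore to order an antibody to nuclear-encoded COX4, which reveals the loss in these cells, and to grow extra flasks for complex IV activity. Without the assay, I'd only be swapping one subunit for another.

I'll split each lysate between two membranes so that COX4 can't be confused with NDUFB8, which runs nearby. Exposures must be linear, and total protein will be my loading reference, since COX4 is now something I expect to fall. For each sibling I'll calculate patient over control for MT-CO2 and COX4. A drop in COX4 alone would show what the cocktail is overlooking.

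I'm booking the enzyme assay today, and I'll report a combined deficiency for either child whose activity is low along with NDUFB8.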